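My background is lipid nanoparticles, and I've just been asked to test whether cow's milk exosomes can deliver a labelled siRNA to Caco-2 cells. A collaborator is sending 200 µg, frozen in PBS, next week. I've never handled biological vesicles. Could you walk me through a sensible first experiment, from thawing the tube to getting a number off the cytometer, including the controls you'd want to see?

I'd start with a simple uptake test using cholesterol-conjugated, Cy5-labelled siRNA. Unlike LNPs, these vesicles are already formed, so cholesterol anchoring is the easiest way to load them. If your siRNA is unmodified, try Exo-Fect or electroporation, though both can produce misleading aggregates.

- Seed about 50,000 Caco-2 cells per well in 24-well plates, aiming for 70% confluence, as mature monolayers take up less.
- Thaw the vesicles on ice, mix gently and aliquot into low-binding tubes. Keep this week's material at 4 °C and the rest at −80 °C. The 200 µg almost certainly means protein, including any casein, so get a particle count too.
- Incubate 60 µg with 300 pmol siRNA in 100 µL PBS for an hour at 37 °C in the dark.
- Remove free siRNA on a small size-exclusion column, since ultracentrifugation can lose most of a sample this size. Measure recovered fluorescence against a standard curve, and concentrate with a 100 kDa filter if needed.
- Dose duplicate wells with roughly 2 and 10 µg in 300 µL serum-free medium for four hours, recording the siRNA concentration.
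- Wash three times, trypsinise to single cells, strain and add DAPI. Collect 10,000 live singlets and report median fluorescence and percent positive, gating at the 99th percentile of untreated cells.

For controls, include untreated cells, unloaded vesicles, dose-matched free siRNA and a positive control such as your own LNPs. The most important is siRNA taken through loading and cleanup without vesicles, because cholesterol siRNA enters cells by itself. A parallel plate at 4 °C estimates surface binding.

Unmodified siRNA enters cells poorly, so with that cargo you can avoid cleanup losses by adding the whole loading mixture, provided it is cell-compatible and free of transfection reagent. Compare it with the same total siRNA treated identically without vesicles.

Success is a dose-dependent signal above both the vesicle-free and 4 °C controls. If you see nothing, check siRNA recovery before raising the dose. If it works, confirm internalisation by confocal and test knockdown at 48 hours, since fluorescence doesn't show endosomal escape. While you wait for the shipment, rehearse the staining and gating with your LNPs.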